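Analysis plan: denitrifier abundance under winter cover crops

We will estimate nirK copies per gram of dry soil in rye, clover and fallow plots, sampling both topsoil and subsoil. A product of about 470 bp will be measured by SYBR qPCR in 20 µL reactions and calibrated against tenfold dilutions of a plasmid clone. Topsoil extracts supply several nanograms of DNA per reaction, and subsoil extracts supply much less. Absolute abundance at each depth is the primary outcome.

Rationale. Long targets can amplify less efficiently where total DNA is very low. Calibrating with such wells can inflate estimates for DNA-rich soil severalfold or more, without spoiling the standard curve. We will therefore add carrier DNA to every reaction and base acceptance on efficiencies from individual wells.

1. Materials. The standard will be linearized, although this does not remove the need for carrier. We will confirm that pUC19 lacks binding sites for our primers.

2. Reactions. Each will contain 10 µL of 2x mix, primers optimized within 0.2–0.4 µM each, 1 µL of 1 ng/µL pUC19, template and water. The carrier, at 0.05 ng/µL final, will enter through one master mix serving standards, soils and no-template controls, so that dilute subsoil extracts also receive it. BSA will not be treated as a substitute.

3. Dose selection. High and low standards and extracts from both depths will be run at 0, 0.025, 0.05 and 0.1 ng/µL. We will adopt the lowest dose that aligns their efficiencies. We will go no higher, since excess carrier can produce apparent efficiencies above 100%.

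4. Efficiency. Fluorescence will be exported without baseline subtraction and normalized to ROX if used. After baseline estimation in LinRegPCR, log10 fluorescence will be regressed on cycle over four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1). Standards and soils must agree and fall within 70–110%.

5. Threshold sensitivity. Copies will be recalculated across a tenfold range of thresholds. Systematic drift will prompt a review of efficiency matching.

6. Controls. Blanks containing carrier must be negative, and melt peaks must be unchanged. Genomic DNA of known copy number will be quantified at high and low input. Inhibition will be assessed separately.

Limitations. The approach derives from one laboratory's work, its mechanism is unproven, and our master mix may not respond. If no dose aligns the efficiencies, we will evaluate another mix before reporting absolute values.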